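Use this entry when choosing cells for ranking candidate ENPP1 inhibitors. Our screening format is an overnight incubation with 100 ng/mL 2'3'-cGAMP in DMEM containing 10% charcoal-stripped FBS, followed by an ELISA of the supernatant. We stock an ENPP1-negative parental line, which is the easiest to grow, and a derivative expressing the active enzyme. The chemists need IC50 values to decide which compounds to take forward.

1. Choose the ENPP1-expressing derivative. Do not count on serum to supply the enzyme, because stripped FBS can lack ordinary FBS's ability to hydrolyze cGAMP. Parental cultures should keep most of their cGAMP with or without drug, leaving nothing to rank.
2. Verify near-complete overnight recovery in medium alone, since the evidence covers a single serum product.
3. Dilute fully inhibited samples like time-zero samples, or they may exceed the assay's range and distort the IC50.
4. Fit protection against dose, using the remaining concentrations: (treated − vehicle) / (cell-free − vehicle). This scales each response to the loss the cells cause.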